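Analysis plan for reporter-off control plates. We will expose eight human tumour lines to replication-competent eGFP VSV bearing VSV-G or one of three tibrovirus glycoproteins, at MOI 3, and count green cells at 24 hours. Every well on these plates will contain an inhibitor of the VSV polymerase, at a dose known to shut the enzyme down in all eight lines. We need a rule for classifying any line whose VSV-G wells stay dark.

We will classify these cultures as blocked after entry. In untreated cells that reading can be wrong, because lines such as SNB-75 resist VSV-G yet are efficiently infected when the same core carries certain tibrovirus glycoproteins. There, each envelope needs its own test before a line is dismissed. Our wells, however, contain a polymerase inhibitor. Every one of these viruses needs that enzyme to express eGFP, so changing the glycoprotein cannot restore the signal, however well the particles get in. Dark wells will be recorded as the expected result of polymerase inhibition.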